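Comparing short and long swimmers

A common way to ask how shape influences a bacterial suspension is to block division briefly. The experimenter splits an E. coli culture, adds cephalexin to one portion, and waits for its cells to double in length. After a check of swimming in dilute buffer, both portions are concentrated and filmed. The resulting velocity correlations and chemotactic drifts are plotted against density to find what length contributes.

A quick reading would credit every gap between the curves to aspect ratio, when the drug may also have changed how much cells cohere. In strains expressing Antigen 43, the product of flu, cephalexin elongation can markedly increase autoaggregation. Clumps might raise correlations and lower drift, although neither the sign nor the magnitude of the error is established. Since adhesion grows with encounters, it escapes dilute controls and survives normalization.

Begin, therefore, with microscopy or a settling test on both portions, at the greatest density and duration planned. Where Antigen 43 causes clumps, perform the whole comparison in a Δflu strain. Two controls validate this substitution. Without drug, the mutant should resemble its parent in collective motion and chemotaxis. With drug, it should swim normally and remain dispersed. A strain that never clumps needs no deletion, while genetic elongation requires a check of its own.

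At equal volume fraction, modestly lengthened, nonadhesive cells may show weaker collective motion in chambers tens of micrometers deep, and similar motion under tight confinement. How widely this holds is uncertain, so test several depths.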